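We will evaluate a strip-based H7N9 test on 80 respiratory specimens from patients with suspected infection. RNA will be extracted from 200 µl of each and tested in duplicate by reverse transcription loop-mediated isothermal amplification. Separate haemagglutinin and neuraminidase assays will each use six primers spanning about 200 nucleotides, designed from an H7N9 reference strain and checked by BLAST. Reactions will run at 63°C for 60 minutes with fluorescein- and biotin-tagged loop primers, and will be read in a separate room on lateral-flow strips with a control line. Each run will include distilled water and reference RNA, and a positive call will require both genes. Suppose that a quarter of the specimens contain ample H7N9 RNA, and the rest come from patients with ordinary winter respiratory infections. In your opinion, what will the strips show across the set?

The straightforward expectation is that about 20 specimens will be positive for both genes and about 60 will be negative. Ample RNA should amplify well within an hour, producing DNA that carries both tags and gives a clear test line.

The most relevant challenge is that some of the other patients will have seasonal influenza A. To be miscalled, their virus would have to amplify in both assays. Seasonal strains carry H1 or H3 and N1 or N2, which differ extensively from H7 and N9, and each assay needs several primer sites to match in the correct arrangement. Cross-reaction in both is very unlikely, and influenza B and unrelated respiratory viruses are more distant still.

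Strips can also register nonspecific LAMP products or carried-over amplicon. Here, however, strips are read in a separate room, water controls accompany every run, and duplicate testing with a two-gene requirement makes a sporadic stray band unlikely to become a positive call. Nothing in the design suggests a systematic source of false positives.

The straightforward expectation holds. The roughly 20 H7N9 specimens should show test and control lines for both genes in both duplicates, as should the reference RNA. The remaining 60 or so, including those with seasonal influenza, should show the control line alone, like the water controls.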